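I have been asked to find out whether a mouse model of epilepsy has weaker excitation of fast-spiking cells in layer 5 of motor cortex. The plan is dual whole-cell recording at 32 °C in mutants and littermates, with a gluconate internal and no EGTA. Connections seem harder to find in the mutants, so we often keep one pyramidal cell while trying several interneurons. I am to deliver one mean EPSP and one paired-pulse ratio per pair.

The searching worries me, because mutant pyramidal cells will have been dialysed longer before I measure anything. At rat layer 5A inputs to fast-spiking cells, presynaptic dialysis appears to raise release even without chelator. EPSPs nearly double over 20–30 minutes while failures and paired-pulse ratio fall. If that happens here, a single average could make weak mutant synapses look normal.

I cannot assume that it does. That behaviour belongs to somatosensory slices at room temperature, and even there the layer 2/3 equivalent is stable.

I will therefore note each cell's break-in time and follow untreated pairs of both genotypes, matched for age, for 50 minutes. I will give two spikes at 10 Hz every eight seconds, average in five-sweep bins and normalise to the last ten minutes. Within each pair, I will compare early and late failure fractions and mean EPSP2 divided by mean EPSP1. Initially unreliable connections will be most informative, as they have failures to lose.

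Growth with fewer failures and a falling ratio would suggest increased release, but postsynaptic changes can affect both measures. To locate it, I will keep an interneuron for at least 45 minutes and then patch a new connected pyramidal cell. In other recordings, I will keep the pyramidal cell and change the interneuron. If only a new pyramidal cell restarts the climb, the source is probably presynaptic, and spermine in the interneuron is unlikely to help. The rat evidence for this is thin, so I need both directions.

The responsible cell then sets my clock. Once my measured settling time has passed, I will collect 50–100 sweeps and confirm they are flat, discarding recordings whose access resistance shifts by over 15%. I will compare genotypes at matched dialysis times, report early and plateau values separately, and check that any difference holds in both. Early values are probably nearer the intact state, so I will patch the interneuron first when searching.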